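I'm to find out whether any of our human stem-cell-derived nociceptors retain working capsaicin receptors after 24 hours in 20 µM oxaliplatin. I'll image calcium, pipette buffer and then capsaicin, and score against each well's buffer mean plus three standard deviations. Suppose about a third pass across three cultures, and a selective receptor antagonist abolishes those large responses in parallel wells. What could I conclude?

My threshold comes from a control that may do something itself, which can bury a real effect. In HIV cell-killing assays, the reactivating drug alone can lower the readout, perhaps by depleting responsive cells, leaving a negative antibody result uninterpretable. My treated neurons may well react to the squirt of buffer, pushing up the cutoff and costing me responders.

To mislead me, though, that loss would have to affect the answer, as it would if I were comparing percentages or claiming an absence. I'm only asked whether any cells retain function. Cells that clear an excessive cutoff would clear a lower one too, and the antagonist excludes pipetting as the explanation. I'll use the ordinary cutoff and, given that result, report that working receptors remain.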